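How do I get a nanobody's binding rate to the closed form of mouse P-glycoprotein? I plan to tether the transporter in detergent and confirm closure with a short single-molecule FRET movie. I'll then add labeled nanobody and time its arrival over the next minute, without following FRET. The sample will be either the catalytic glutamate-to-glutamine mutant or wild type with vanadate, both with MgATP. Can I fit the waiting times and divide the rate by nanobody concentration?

That gives a closed-state rate constant provided the transporter remains closed while you wait. If it opens in between, your fit mixes binding to different conformations, and a short initial movie won't reveal that.

Neither preparation comes with a guarantee. Vanadate leaves mouse P-glycoprotein in detergent mostly open by cryo-EM, although the resolution is low and EPR disagrees. The mutation's effect depends on the protein: it traps TmrAB but fails to extend the roughly 30-second closures of tethered bovine MRP1 in room-temperature detergent.

Check yours by FRET before adding nanobody. Record both preparations next to untrapped wild type, with nucleotide and other ligands continuously present. Reduce the laser power and extend the frames so that traces run several times longer than an untrapped closure. Determine the fraction of time closed and the length of each closure, correcting for independently measured bleaching.

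Run your fit on a preparation that is mostly closed, clearly longer-lived than untrapped wild type and stable over the minute. If neither passes, report an apparent binding rate without assigning it to the closed form.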